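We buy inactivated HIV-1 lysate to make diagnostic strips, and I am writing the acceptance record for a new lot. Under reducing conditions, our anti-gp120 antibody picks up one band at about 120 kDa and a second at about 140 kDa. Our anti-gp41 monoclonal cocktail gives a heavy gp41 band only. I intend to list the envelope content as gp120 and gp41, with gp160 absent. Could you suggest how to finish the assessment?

Uncleaved gp160 can migrate near 140 kDa and escape a cocktail that stains free gp41 heavily, so "absent" is premature. List the upper band as putative gp160. Since the evidence comes from limited material, check your lot directly. Confirm that the supplier's strain has the 2F5 epitope, in the membrane-proximal external region, then blot with 2F5 at 2 µg/ml beside Env-free lysate and similarly loaded gp160. Faint specific staining restricted to the upper band supports precursor, while a blank matters only if control gp160 stains. Follow with PNGase F and lectin blots.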